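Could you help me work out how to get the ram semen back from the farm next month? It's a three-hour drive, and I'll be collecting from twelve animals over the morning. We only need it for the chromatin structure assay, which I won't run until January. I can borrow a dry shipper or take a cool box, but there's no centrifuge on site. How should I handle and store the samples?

Take the dry shipper and freeze the samples on the farm as you collect them. The chromatin structure assay works on frozen whole semen, so you need neither a centrifuge nor cryoprotectant.

1. Charge the shipper with liquid nitrogen over the preceding 24 hours or as its manual specifies, then pour off the excess. Label three or four cryovials per ram beforehand and check that they all fit.
2. Bring cold TNE buffer (10 mM Tris-HCl, 150 mM sodium chloride, 1 mM EDTA, pH 7.4).
3. Mix each ejaculate gently and dilute a portion about 1:20 in TNE, since ram semen is very concentrated. Dispense 200 to 250 µL aliquots, and keep a neat one as backup. Save a little diluted semen for counting at the lab.
4. Put the vials straight into the shipper, ideally within 15 to 30 minutes of collection. Keep that interval similar between rams and record it.
5. Secure the shipper upright in a ventilated space separate from passengers, because it releases nitrogen.
6. Transfer the vials without thawing to liquid nitrogen or a minus 80 °C freezer. Either will hold them until January, but avoid minus 20 °C.

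If the shipper falls through, freeze and carry the vials on dry ice in a vented box, again outside the passenger compartment. The last resort is to keep them at about 4 °C and freeze on arrival. That is usually workable, but the first samples will have waited hours longer than the last, which could blur differences between rams.

In January, thaw one vial at a time at 37 °C, put it on ice, dilute to one to two million sperm per mL in TNE, and assay immediately. Freeze twenty or so extra aliquots of one ejaculate while you're at the farm, as you'll want a reference sample to set up each session and check for drift.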